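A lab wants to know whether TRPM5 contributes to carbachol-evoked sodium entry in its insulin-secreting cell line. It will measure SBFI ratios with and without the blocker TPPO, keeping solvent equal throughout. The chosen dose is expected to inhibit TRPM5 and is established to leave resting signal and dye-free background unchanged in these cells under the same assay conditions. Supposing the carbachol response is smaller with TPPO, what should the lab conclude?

The standard approach reads the difference between wells with and without blocker as inhibition, and its weakness is that this difference also contains anything the blocker does independently.

To see how, call the resting ratio r and the carbachol response c. Let the blocker remove a fraction p of that response and shift the reading by s, whether through the cells or through the optics. Treating the contributions as additive gives these readings:

- Solvent gives r.
- Carbachol gives r + c.
- TPPO gives r + s.
- TPPO with carbachol gives r + s + c − pc.

The apparent inhibition, carbachol minus the combination, is then pc − s.

Trouble arises when s is appreciable. In HGT-1 gastric cells, 500 μM TPPO lifts the SBFI signal about as far as caffeine does, and the pair give a larger signal even though caffeine's response depends substantially on TRPM5. Nicotine at 5 μM lowers the resting signal in that line, so part of its apparent inhibition might be a change of baseline.

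This lab's dose, however, is already established to alter neither resting signal nor background in its own cells. Thus s is effectively zero, and the apparent inhibition reduces to pc, the quantity wanted. The ordinary procedure applies:

1. Load replicate wells with SBFI and record their resting ratios.
2. Add TPPO at the established dose, or matched solvent.
3. Stimulate with carbachol, keeping unstimulated solvent wells as the reference.
4. Subtract that reference from each stimulated group over the same time window.
5. Calculate p = 1 − (response with TPPO ÷ response without TPPO), and estimate its uncertainty across independent cultures.

There is no shift here to mistake for inhibition, and no reason to repeat the search for a dose. The lab should go ahead and report a reproducibly smaller response as supporting evidence that TRPM5 contributes.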